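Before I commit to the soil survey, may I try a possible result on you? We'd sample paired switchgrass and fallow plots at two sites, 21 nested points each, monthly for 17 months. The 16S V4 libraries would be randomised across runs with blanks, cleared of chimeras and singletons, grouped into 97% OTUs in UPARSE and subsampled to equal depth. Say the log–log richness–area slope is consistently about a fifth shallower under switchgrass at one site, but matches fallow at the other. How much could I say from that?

The 97% clustering is what I'd pause over first, since it merges close relatives that might occupy different patches of soil. Exact sequence variants would give you higher richness and probably somewhat steeper slopes. But would that upset your comparison? Multiplying richness by a constant only moves the intercept on a log–log plot, and any flattening shared by both plots leaves their order intact. To erase a gap of a fifth, switchgrass would need substantially more spatial turnover hidden within its OTUs than the adjacent fallow does. Nothing here points to that, and even then your result would remain true at the 97% level. With the same pipeline, equal depth and randomised runs throughout, I'm comfortable keeping the OTUs.

So I'd take the pattern at face value. At one site, bacterial richness accumulates more slowly with area in the switchgrass plot, meaning that its community is more spatially uniform over the scales you sampled. If the fallow exponent were 0.25, for illustration, switchgrass would be 0.20, so a tenfold increase in area would bring about 1.8 times as many OTUs under fallow and 1.6 times as many under switchgrass. That is a modest difference, but its persistence through 17 months makes a passing fluctuation unlikely. It doesn't say which plot is richer, so report the intercepts too.

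At the other site, you'd say that there was no detectable difference, and give the confidence interval. Taken together, switchgrass is associated with lower spatial turnover at one site, with no consistent effect across the two. The monthly surveys revisit the same plots, so the claim belongs to those plots, and explaining why the sites differ would be a follow-up question. That would be a reportable result, and I'd go ahead with the survey.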